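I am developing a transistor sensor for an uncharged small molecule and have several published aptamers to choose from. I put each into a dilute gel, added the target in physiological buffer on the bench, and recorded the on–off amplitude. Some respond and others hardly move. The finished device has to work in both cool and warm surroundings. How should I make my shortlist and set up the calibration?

Keep every candidate until you have titrated it at controlled gel temperatures of 21, 25 and 35 °C, plus your operating extremes. Neutral targets evidently signal through capacitance changes as aptamers refold. Temperature can alter that refolding, erasing or flipping the response while binding persists, so one bench comparison can mislead. At each temperature, subtract a stable blank from the amplitude, keep the sign, and compare with nonspecific DNA. Sample more closely around any null. Choose a strong responder with one polarity throughout, or thermostat away from its null. Evidence is limited, and yours may never reverse.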